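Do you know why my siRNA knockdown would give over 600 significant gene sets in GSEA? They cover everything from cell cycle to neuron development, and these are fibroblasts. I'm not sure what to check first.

My best bet is one broad change, such as slower proliferation, counted repeatedly through overlapping sets. Neuronal sets share many cytoskeletal and adhesion genes with fibroblasts. Check in this order:

1. Rerun with Hallmark alone at FDR below 0.05, ranking all expressed genes. If a few themes remain, it was mostly redundancy.
2. Look for toxicity or unequal confluence, suggested by falling MKI67 and rising CDKN1A or interferon genes. If present, try 5 to 10 nM siRNA against a dose-matched non-targeting control, harvesting earlier.
3. Test for off-target effects with a second siRNA, and trust the shared changes.
4. Check a PCA for batch effects, and model batch unless it coincides with treatment, which needs a repeat.

If the siRNAs disagree, rescue with an siRNA-resistant construct is the best tiebreaker.

With phenotype permutation and very similar RNA-seq replicates, a few abundant genes can also create false enrichment. If signal-to-noise scores fan out as counts rise, rerun preranked with the classic, rank-only statistic.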